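Dear student,

Past a certain point, driving a process harder gives less of what you want.

Yeast geneticists multiply a repeated gene by nicking the DNA on either side. Two strong nicks can add fewer copies than a strong and a moderate one, possibly because simultaneous breaks prevent useful repair.

Polymer chemists join chains with a short, two-ended linker. Too much can lower the softening temperature, probably because linkers attached at one end curl into rings and waste attachment sites. The mechanisms differ, but both have an intermediate optimum.

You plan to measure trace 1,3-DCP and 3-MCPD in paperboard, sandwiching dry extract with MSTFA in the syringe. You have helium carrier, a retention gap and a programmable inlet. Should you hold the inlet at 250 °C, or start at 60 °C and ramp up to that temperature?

Heat is your counterpart to nick strength or linker dose. Applied all at once, it probably sweeps out MSTFA, which boils near 130 °C, before silylation ends, and weak samples could go undetected. Unlike those workers, you can apply gentle and strong conditions in turn.

Take the ramp, at 2 °C/s with 120 seconds splitless. The best fixed setting, around 100 °C, gives roughly 40% of the possible signal, whereas ramping can give half for 3-MCPD and over four-fifths for 1,3-DCP. Experience elsewhere is mixed, so compare raw areas from four injections each at 100 °C, at 250 °C and with the ramp.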